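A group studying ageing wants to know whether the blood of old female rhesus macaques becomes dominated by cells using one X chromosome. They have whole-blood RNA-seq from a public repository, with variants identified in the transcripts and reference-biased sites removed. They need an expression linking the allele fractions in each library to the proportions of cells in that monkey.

Equating allele fraction with cell fraction can assign skew to a monkey that has none.

If a fraction p of cells uses one X, folding the reference fraction r gives max(r, 1 − r) ≈ max(p, 1 − p). Now suppose p = 0.5, but a homozygous second animal supplies a share m of a site's reads. The ratio becomes (1 + m)/2, or 0.70 when m = 0.4, despite deep coverage and bias filtering.

Mixing is only one possible cause, but it also shifts autosomes, whereas p does not. Therefore, analyse two X-sized autosomes identically, and reject any library where either folded estimate is at least 0.60.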